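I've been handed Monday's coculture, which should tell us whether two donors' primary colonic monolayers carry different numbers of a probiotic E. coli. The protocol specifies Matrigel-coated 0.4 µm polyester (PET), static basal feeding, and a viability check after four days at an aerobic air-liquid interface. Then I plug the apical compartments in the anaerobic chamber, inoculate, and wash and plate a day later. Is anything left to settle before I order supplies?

The only health check comes before the hard part. Passing while little is being asked says little about reserves, because a limitation may bite only when demand climbs. I remember this from protein secretion: cells short of SEC23A move small amounts of cargo nearly normally, probably thanks to its relative SEC23B, but fall behind when they make a lot.

My aerobic check is the small cargo load, and anaerobic coculture is the large one. On this membrane, most cells can die or lift within a day with bacteria. My washes would remove them along with their attached E. coli, so I'd undercount, and might call unequal cell loss a donor difference in colonisation.

So I'll order 8 µm PET and rat-tail collagen I. I need both, as cells won't become confluent on the large pores alone. After five minutes of plasma, an hour in 5% aminopropyltriethoxysilane and 30 minutes in 1% glutaraldehyde, I'll air-dry the membranes and gel neutralised 1 mg/mL collagen on them. The film dries at 40 °C for at least five hours before rinsing and Matrigel coating. I'll pilot both donors through the whole exposure and image full coverage, since viability staining misses detached cells.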